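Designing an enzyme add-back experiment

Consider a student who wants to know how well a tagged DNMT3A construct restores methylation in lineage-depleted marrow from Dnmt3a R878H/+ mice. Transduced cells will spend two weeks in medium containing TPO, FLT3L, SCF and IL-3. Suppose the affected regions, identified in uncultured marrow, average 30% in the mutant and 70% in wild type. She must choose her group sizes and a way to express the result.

The first task is to predict where untreated cells will end up. R878H heterozygotes retain some enzyme activity, and their hypomethylated regions partly refill in culture even when the vector carries no insert. Sustained DNMT3A expression is the probable explanation, since Dnmt3a-null cells hardly change.

With fresh means M and W, the expected control is C = M + f(W − M). The fraction f is best obtained from a full-length empty-vector pilot, as experience outside one culture system is lacking. Otherwise, assume 0.25 to 0.5 provisionally and design around 0.5.

Here that gives a control of 50%. The largest likely effect shrinks from 40 points to 20, and the required group size roughly quadruples at constant variance.

The same baseline governs interpretation. If the tagged enzyme were to reach 60%, comparison with uncultured marrow would suggest three-quarters correction. Its own contribution, (treated − C)/(W − C), would be only one half. The final calculation should use an empty-vector culture harvested alongside it, scored over identical regions, with untagged wild-type DNMT3A as the positive control.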